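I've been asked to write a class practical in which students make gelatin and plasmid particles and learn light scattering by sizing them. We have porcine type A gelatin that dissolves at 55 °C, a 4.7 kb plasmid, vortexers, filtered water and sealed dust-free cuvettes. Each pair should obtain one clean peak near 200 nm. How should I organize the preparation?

Dust is the usual enemy in scattering classes, but the filtered water and sealed cuvettes should keep it manageable.

I'm more concerned by the unspecified interval between heating a component and using it. When a molecule's folding depends on temperature, that interval can decide what it assembles into.

My quickest students would add DNA to gelatin fresh from the bath. Mixing at 55 °C can yield particles more than twice as big and far more varied, possibly because the gelatin's helices are gone. Those students would see broad peaks and think they had mishandled the instrument.

So the handout needs an explicit cooling step. Students will dissolve the gelatin hot at 3 mg/mL, then stand it and the 100 µg/mL plasmid in a second bath until a thermometer in a matching tube reads 37 °C. Only then will they add DNA to an equal volume of gelatin and vortex flat out for a minute. I'll confirm beforehand that this 30:1 ratio suits our gelatin, also mixing at 37 °C.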